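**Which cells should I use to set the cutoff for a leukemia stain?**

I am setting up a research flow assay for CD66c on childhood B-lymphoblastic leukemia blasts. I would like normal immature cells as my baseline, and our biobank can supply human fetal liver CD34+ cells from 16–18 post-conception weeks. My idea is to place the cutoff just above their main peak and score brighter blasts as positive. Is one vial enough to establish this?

**Best answer**

More vials would not fix this design, because that main peak may itself be positive. You are probably picturing postnatal marrow, with a little CD66c tail of granulocyte precursors. Second-trimester liver progenitors express CD66c extensively, much as they do CD33. A line drawn above them could make truly positive blasts look negative.

Set the blast cutoff with a fluorescence-minus-one control on the leukemia sample, supported by its residual normal lymphocytes. For a normal counterpart, look at B-cell precursors in pediatric marrow.

If the fetal comparison still interests you, give those cells their own minus-one tube, block Fc receptors and run adult blood mononuclear cells as an intensity reference. Plot CD66c against CD90 and CD49f within CD34+CD38−CD45RA− cells, donor by donor, and report brightness along with percent positive. Resist tidying the control by discarding its positive cells, since stem cells may go with them.

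The fetal evidence is qualitative and may not transfer exactly to your antibody. If the staining surprises you, check titration and compensation, then try another clone.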